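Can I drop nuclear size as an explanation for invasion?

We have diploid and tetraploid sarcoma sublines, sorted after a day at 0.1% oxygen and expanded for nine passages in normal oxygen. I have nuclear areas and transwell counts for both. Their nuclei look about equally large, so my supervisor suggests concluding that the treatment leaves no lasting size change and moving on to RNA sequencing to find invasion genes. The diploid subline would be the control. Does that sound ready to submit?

Hold the submission until you have a never-hypoxic control. Cells collected as diploid after severe hypoxia can acquire large nuclei during later growth, while unexposed diploids keep their size. Your sublines may match because both are enlarged, and any expression changes they share would cancel in your sequencing comparison.

Sort both ploidies from untreated cells and carry them to the same passage. Image all four fractions and the parental line, then calculate log2(area / median of untreated diploids). Report median ratios and the percentage exceeding that reference's 95th percentile. If both treated fractions sit well above zero on the log scale, lasting enlargement is still in play. Early images or frozen stocks can show which fraction shifted.

Check every fraction's ploidy by DNA cytometry at the passage used for RNA and invasion assays, and record exposure and passage for each sample. Review sort purity too, since tetraploid contaminants could produce the same picture.

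Delayed enlargement is documented in only one line, so treat it as something to test. Matching nuclear sizes would not establish matching invasiveness.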